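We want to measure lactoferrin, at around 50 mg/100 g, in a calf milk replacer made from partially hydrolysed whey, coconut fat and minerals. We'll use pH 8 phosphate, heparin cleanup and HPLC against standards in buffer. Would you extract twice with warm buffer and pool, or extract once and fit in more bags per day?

The quicker option relies on one pass releasing nearly everything from an unfamiliar mixture. Whatever stays in a residue, or escapes the cleanup, is invisible to standards that go straight into the instrument.

Here that would make the feed seem short of lactoferrin. I can only suspect it for your replacer, but it resembles partially hydrolysed infant formula, where labs' recoveries vary widely. Whether extraction number explains this is untested.

Start with two warm extractions, and check them by spiking the dry replacer. If less than 90% returns, try pH 6.0 phosphate with all of 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20, keeping two or three extractions at your low level. That is one lab's recipe for dairy foods, so measure recovery again before adopting it for feed.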